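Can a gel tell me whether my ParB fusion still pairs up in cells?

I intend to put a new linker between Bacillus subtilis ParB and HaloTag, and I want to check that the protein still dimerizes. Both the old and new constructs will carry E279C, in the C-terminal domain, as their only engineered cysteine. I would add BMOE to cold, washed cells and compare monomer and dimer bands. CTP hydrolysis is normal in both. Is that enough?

Yes, you can read that band in the ordinary way. The case to worry about is a cysteine in the N-terminal gate, such as T22C, being used to estimate chromosome loading. In chilled cells, that signal is barely detectable for well-localized ParB and strong for hydrolysis mutants even without strong parS sites. Your cysteine is at the C-terminal dimer interface, which forms without CTP, parS or gate closure, and dimerization is all you are asking about. Normal hydrolysis is therefore no obstacle.

Here is the procedure.

1. Grow the old and new constructs in parallel, then chill and wash them identically. The old construct serves as your positive control.
2. Set aside a portion of each without cross-linker, to show where the monomer runs and whether any upper band is already present.
3. Give the remaining cells 0.5 mM BMOE for 15 minutes on ice.
4. Quench, label the HaloTag and run SDS-PAGE.
5. Confirm that the old construct gives a clear BMOE-dependent dimer. If it doesn't, sort out the chemistry before judging the new linker.
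6. Subtract background and calculate the dimer band divided by total ParB signal in each lane. Repeat with independent cultures and compare the constructs.

Cross-linking need not go to completion, so the remaining monomer band is not a count of unpaired protein. The useful comparison is with the old construct treated alongside it. A clear drop would suggest that the new linker disturbs pairing or the reaction at that interface.

There is no need to delete parS sites, block hydrolysis or run ChIP for this question. If the new construct gives a BMOE-dependent dimer comparable to the old one, conclude that it still dimerizes and carry on with it.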